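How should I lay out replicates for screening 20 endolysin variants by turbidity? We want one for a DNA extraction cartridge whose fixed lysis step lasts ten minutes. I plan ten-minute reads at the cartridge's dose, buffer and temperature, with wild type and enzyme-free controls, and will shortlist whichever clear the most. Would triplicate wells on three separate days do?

Best answer: A brief read of altered enzymes resembles a familiar trap, in which slow performers get labelled incapable. Endolysin variants can lag for over an hour and then lyse rapidly, so judging whether they work at all calls for three hours or more, with lag and maximal rate reported separately.

That mistake, however, requires a conclusion about what a sample can eventually do. You aren't drawing one. Your cartridge stops at ten minutes, so a variant that starts later is of no use to you, however well it finishes.

Keep your schedule. Triplicates on three days are reasonable, with fresh cells each day and both controls on every plate. Average the wells within each day, treat days as your replicates, and rank variants by their control-corrected turbidity loss at ten minutes.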